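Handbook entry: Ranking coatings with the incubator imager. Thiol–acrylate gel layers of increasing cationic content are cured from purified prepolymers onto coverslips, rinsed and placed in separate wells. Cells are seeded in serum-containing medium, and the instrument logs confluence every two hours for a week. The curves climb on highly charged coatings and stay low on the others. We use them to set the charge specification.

1. Dialyze coated coverslips of every formulation in water for several days, changing it daily. Rinsing probably leaves inhibitory residues, whose effect high charge masks.
2. Disinfect for one hour in 70% ethanol. Keep rinse-only and ethanol-only controls to separate the treatments.
3. Wash all three times in sterile PBS, equilibrate in medium and seed together, so the curves are comparable.
4. Compare charged-to-neutral confluence ratios. If neutral coatings catch up after dialysis, charge is not required. Evidence is limited, so check each coating system before setting a specification.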